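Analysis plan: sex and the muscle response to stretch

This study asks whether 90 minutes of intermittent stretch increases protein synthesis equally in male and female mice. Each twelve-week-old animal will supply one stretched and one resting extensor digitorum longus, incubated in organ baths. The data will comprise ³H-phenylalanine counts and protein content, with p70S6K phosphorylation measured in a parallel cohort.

The primary analysis will test the sex-by-stretch interaction in synthesis, accounting for pairing, with all muscles incubated in high-glucose DMEM (25 mM glucose). We will avoid Krebs-Henseleit buffer because, despite added glucose and 1× MEM amino acids, it could make both sexes appear unresponsive. Phosphorylation can still increase there and will not count as assay validation. As independent confirmation of this medium effect is lacking, a pilot must first show increased incorporation and will determine sample size. Signaling without increased incorporation will trigger a review of the medium.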